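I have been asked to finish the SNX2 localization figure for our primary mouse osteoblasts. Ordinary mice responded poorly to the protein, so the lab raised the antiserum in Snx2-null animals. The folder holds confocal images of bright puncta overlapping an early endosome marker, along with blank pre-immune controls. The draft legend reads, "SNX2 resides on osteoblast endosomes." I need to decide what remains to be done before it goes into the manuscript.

My first question is whether these osteoblasts contain SNX2, and how much SNX1 sits beside it. The immunized mice still made SNX1, but tolerance can fail, so the serum may recognize both. Both are endosomal, which makes the marker overlap useless for telling them apart. The pre-immune control cannot help either, since cross-reactive antibodies would have appeared during immunization.

Roughly, the target's share of the signal is T/(T + rP), with T and P the amounts of target and paralog and r the relative reactivity toward the paralog. If T is near zero, even a small r could explain every punctum.

I will therefore work in this order.

1. I will blot our own osteoblasts beside an SNX2-rich tissue and probe for each family member. Expression in another species, tissue or age will not do. To compare amounts, each blot needs purified standards, starting at 2–8 ng beside 25 µg of lysate and adjusted to bracket the signals.

2. I will assign the bands in a tissue expressing both proteins. The SNX2 band must vanish in its knockout. A band that survives there, weakens in an Snx1 heterozygote and disappears in the Snx1 knockout is SNX1.

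3. I will stain wild-type, Snx2-null and Snx1-null osteoblasts identically, substituting verified knockdowns if needed. Whatever remains without SNX2 is something else, and its loss upon removing SNX1 would identify it.

4. If the serum cross-reacts, I will adsorb it against purified SNX1 and validate it again. If SNX2 is undetectable, I will move to cells that express it, although a blank lane does not prove complete absence.

The evidence for failed tolerance comes from blots in another family, so only my own controls can show what happens in these fixed cells. For now, the legend will say that the antiserum labels endosomes.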